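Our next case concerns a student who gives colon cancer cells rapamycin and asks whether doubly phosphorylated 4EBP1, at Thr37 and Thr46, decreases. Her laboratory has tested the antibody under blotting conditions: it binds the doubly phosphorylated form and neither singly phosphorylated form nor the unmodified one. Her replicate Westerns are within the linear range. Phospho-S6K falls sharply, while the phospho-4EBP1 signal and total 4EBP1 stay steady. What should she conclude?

With neighbouring sites, it is worth asking what the antibody counts. Trouble arises when it accepts either one phosphate or two. A protein can then lose a phosphate and go on contributing to the band, so opposite changes in the two forms cancel. In that situation you would capture the digested peptide with the antibody and measure each form by mass spectrometry against a labelled partner.

Her antibody, however, has been shown to require both phosphates. Any molecule that lost either would drop out of her signal, and accumulating single forms could not replace it. Her Western already measures the thing she asked about.

She should therefore do ordinary densitometry. She subtracts background, divides the phospho signal by total 4EBP1 for each sample, and compares drug with vehicle across replicates, giving a confidence interval. The S6K blot confirms that rapamycin was active. She can conclude that the doubly phosphorylated form did not detectably decrease at this dose and time, and she needs no further assay to say so.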